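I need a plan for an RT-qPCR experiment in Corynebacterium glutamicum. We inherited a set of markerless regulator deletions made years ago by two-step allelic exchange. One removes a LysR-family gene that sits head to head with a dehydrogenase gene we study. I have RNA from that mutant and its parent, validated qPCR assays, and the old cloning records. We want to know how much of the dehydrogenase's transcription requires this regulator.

Start with the cloning records, since the extent of the deletion decides whether your RNA can answer the question. A deletion designed around an outdated start codon can take the neighboring promoter with it. The transcript would then disappear reproducibly, whatever the regulator does, and being markerless offers no protection.

1. Use the construction primers to place both homology flanks on the parent genome. The DNA between their inner ends was removed. If the records are unclear, sequence across the deletion.

2. Inspect that interval on both strands of the latest annotation, looking for coding sequences, promoters, ribosome binding sites and regulator binding sites. If the dehydrogenase gene and its control region are clearly intact, keep your mutant and go to step 5.

3. If either is affected, describe the strain as a combined disruption that cannot measure regulation.

4. Rebuild the deletion inside the regulator's coding sequence, preserving the intergenic region, and sequence the junction. Where control boundaries are uncertain, make one allele starting just past the start codon and another starting deeper. Matching results favor regulation, while a mismatch suggests a local effect or leftover regulator function.

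5. Grow the clean mutants together with the parent and a dehydrogenase knockout lacking the qPCR amplicon. Add knockouts of co-regulated genes if you will also measure activity or growth. If rebuilding leaves a marker, include an unrelated knockout carrying it.

6. Convert Cq values to linear, reference-normalized quantities and calculate (parent − clean regulator mutant) / (parent − target knockout). This assumes equal background across strains, which a regulator and target double mutant can test.

7. Supply only the regulator on a plasmid, alongside an empty-vector control. Expression should recover in a clean mutant, whereas a missing promoter cannot be rescued.

The last two steps rest on general genetic reasoning. How often old deletions overlap their neighbors is uncertain, so let your own map decide whether to rebuild.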